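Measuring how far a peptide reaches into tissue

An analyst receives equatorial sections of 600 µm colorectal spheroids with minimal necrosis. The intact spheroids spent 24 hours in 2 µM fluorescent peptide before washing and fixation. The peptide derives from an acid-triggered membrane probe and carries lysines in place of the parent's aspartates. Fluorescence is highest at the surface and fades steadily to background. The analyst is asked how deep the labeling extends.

Plot background-subtracted intensity against distance from the surface, and read the labeling depth directly from the decline. Use bins of about 20 µm, normalize to the outermost bin, and interpolate the depth at which the signal falls to half. Repeat for several spheroids and report the mean and spread.

A different expectation would apply to active pH-low insertion peptide (pHLIP) variant 3. At this dose and duration, its retention in large, acidic spheroids can outweigh limited penetration, giving a moderate rim, a trough near 50-100 µm, and a much brighter core. A half-intensity depth would then misrepresent the distribution.

Here, however, lysines replace the aspartates whose protonation drives insertion. This peptide has no acid-driven means of accumulating in the center, whatever the pH there. Surface adsorption with an inward decline is the expected result, and the ordinary analysis needs no correction for acidity.

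The reported depth describes peptide that remained after washing. The dark center says nothing about whether the core is acidic.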